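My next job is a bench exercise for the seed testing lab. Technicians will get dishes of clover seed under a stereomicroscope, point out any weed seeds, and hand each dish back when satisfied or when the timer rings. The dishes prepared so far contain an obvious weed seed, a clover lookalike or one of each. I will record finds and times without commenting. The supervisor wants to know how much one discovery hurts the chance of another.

What I say while handing over a dish needs the most care. Calling them all "spiked" would keep technicians hunting until a first find, with no extra reason to seek a second. That lifts single-seed accuracy, leaves two-seed accuracy about where it was, and widens the apparent deficit.

So I will say, "This could contain no weed seeds, one or two." The record sheet gets a "none found" box, the labels must give nothing away, and some dishes will really be pure.

I will fix the seeds in place and copy each two-weed layout twice, swapping either weed for clover, with the copies in separate rounds. Each person's deficit is their obvious-alone hit rate times their lookalike-alone hit rate, minus their rate of finding both.

I am borrowing from limited evidence on screen tasks, so I need a dry run. If single-seed misses mostly last until the bell while successful searches end earlier, people probably still assume a weed is there, and I will revise the handover. My write-up will give the script and all three rates.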